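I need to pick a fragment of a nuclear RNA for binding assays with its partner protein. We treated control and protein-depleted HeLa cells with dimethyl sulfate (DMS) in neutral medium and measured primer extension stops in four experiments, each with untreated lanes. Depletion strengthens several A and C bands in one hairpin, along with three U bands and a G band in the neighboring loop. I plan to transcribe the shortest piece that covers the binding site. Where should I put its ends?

Most people would mask G and U and transcribe the hairpin with the A and C changes. That could omit part of the site. It could also miss a chemical difference, because reactive uridines in cellular RNA may be pseudouridines, which your transcript would lack. Evidence for this is limited and mixed, so check before designing the fragment.

1. List all G and U stops consistently above untreated background, and plot them separately. Withhold them only from the folding restraints, which should use A and C.
2. Compare conditions at all four bases, since protein binding can erase a strong G band. A 1.5-fold change averaged over at least three experiments is a customary threshold, though it does not prove contact.
3. Look up the three uridines in modification maps, then test them with the carbodiimide CMCT. Use roughly 30 micrograms of DMS-free total RNA and 0.17 M CMCT in denaturing urea-bicine-EDTA near pH 9, at 37 °C for 10 minutes.
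4. Precipitate the RNA and hold it in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, at 37 °C for four hours. This clears ordinary G and U while pseudouridine stays tagged.
5. Extend your primer alongside a no-CMCT control. Strong natural stops cannot be scored, and many remaining G and U stops point to incomplete reversal.
6. Read signal with both reagents as probable exposed pseudouridine, CMCT alone as probable shielded pseudouridine, and DMS alone as possibly an unusually placed uridine. Untested sites could reflect modification or environment, and DMS silence proves neither pairing nor lack of modification.
7. Refold cellular RNA and an unmodified full-length transcript identically, and probe both. Bands unique to the cellular RNA support modification.

If both regions pass the threshold, place the ends outside the hairpin and loop, keeping helices intact. If pseudouridines are confirmed, compare binding with a synthetic fragment containing them.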